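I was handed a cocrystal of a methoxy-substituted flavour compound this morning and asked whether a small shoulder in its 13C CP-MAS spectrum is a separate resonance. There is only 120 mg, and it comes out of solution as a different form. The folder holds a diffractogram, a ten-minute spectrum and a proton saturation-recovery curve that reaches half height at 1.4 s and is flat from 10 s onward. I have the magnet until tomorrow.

I should set a recycle delay of 2.6 s and let the sample run overnight as it is. Half recovery at 1.4 s means T1 = 1.4/ln 2, or about 2 s, and 1.3 times that gives the most sensitivity per hour.

A faint peak in a solid that I cannot recrystallize does bring dry milling with anhydrous CuCl2 to mind. But that is for protons that take many minutes to recover, leaving me a few dozen scans a night. This curve levels off within seconds and has no slow tail. I would be contaminating scarce material and risking the cocrystal for very little gain.

Sixteen hours gives me about 22,000 scans, which should be roughly ten times better in signal-to-noise than ten minutes. Before starting, I will check the magic angle and decoupling, since poor settings can distort a line.

Tomorrow I will fit the region with one component and then two, and inspect the residuals. If the shoulder persists in separate blocks of data, I will treat it as real and work on its assignment.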